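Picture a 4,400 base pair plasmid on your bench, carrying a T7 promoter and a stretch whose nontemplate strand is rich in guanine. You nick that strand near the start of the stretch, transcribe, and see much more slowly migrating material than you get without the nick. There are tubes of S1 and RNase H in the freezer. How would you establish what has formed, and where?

Most of you would expect RNase H to close the DNA and stop S1 from cutting. But think about the displaced strand. It has a free end, so it can peel away and pair with itself. Meanwhile, only the RNA is covering the template. Take the RNA away, and S1 can cut straight through. You should be ready for more breakage after RNase H.

Begin by predicting how the nontemplate DNA beyond the nick folds. Stronger folding tends to mean more forks, though we have no cutoff. Make sure nearly every molecule is nicked, and linearize so that the two sides differ in size. Let's put the nick 1,200 base pairs from the upstream end.

Next, prepare nicked and unnicked DNA, each transcribed and untranscribed. Each will get no enzyme, S1, RNase H, or both. Because S1 can cut opposite a plain nick, choose a dose that hardly touches the nicked, untranscribed sample.

Now for the crucial move: add the two enzymes together, so that S1 is waiting when the gap opens. If you also try them in succession, vary the interval, because reannealing could cost you signal.

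What should your native gel show? The upstream piece ends at the nick, giving a sharp band at 1,200. The downstream piece is 4,400 minus 1,200 minus the hybrid length. With hybrids of roughly 100 to 200, that is a smear around 3,000 to 3,100. Both should be strong only with nicking, transcription and both enzymes, and plenty of DNA stays whole. S1 alone should mainly remove the slow material.

Before blaming your RNase H for leftover structure, check that the S9.6 supershift has gone. A vanished bisulfite footprint won't prove reannealing, but atomic force microscopy can reveal surviving forks.

This picture rests on limited, largely qualitative work on one region in vitro. The hairpins are inferred, gap lifetimes are unknown, and these forks haven't been shown in cells.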